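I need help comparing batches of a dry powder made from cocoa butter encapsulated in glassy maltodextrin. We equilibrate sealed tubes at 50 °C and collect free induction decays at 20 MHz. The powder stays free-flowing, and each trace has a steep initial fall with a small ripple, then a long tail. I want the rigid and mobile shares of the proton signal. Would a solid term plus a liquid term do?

Fitting one function per phase is standard, though with crystalline fat it can mislabel β/β′ signal as α. That requires fat crystals, and at 50 °C your cocoa butter is fully melted. The fast decay and ripple come from the glassy matrix, so your proposed fit is suitable.

Fit S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL) with positive parameters, omitting points within the dead time. Check the residuals, then report S/(S + L) as rigid and L/(S + L) as mobile. Compare replicate tubes across batches, and label the results as proton signal fractions.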